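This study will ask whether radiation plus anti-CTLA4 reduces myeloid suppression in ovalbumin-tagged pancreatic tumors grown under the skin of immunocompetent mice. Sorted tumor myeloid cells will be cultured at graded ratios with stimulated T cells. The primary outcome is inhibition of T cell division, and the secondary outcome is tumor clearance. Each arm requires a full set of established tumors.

**Establishment.** Mice will remain undepleted if take is dependable. Otherwise, we will pilot a single 200 µg intraperitoneal injection of validated depleting anti-CD8 against isotype, given on day 0 with 2.5–5 million cells. This secures take in one antigenic pancreatic model, where CD8 cells return in about three weeks. Adoption requires improved take and blood CD8 counts, measured near day 3 and then weekly, that fall and regain approximately control levels before treatment.

**Essential comparison.** Regardless of counts, undepleted mice will receive identical therapy at similar tumor size. Analyzing depleted animals alone could hide a benefit, because brief immune blockade at implantation abolishes cures by this combination in certain models. With trafficking blockade, that happens despite full recovery in blood. The same loss three weeks after anti-CD8 is possible but undemonstrated.

**Analysis.** Treatment effects on suppression and clearance will be estimated separately by depletion history. Both groups' tumors will be stained for the residency marker CD103 on ovalbumin-specific CD8 cells.

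**Decision.** If the combination fails only in depleted mice, we will retain it for further study.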